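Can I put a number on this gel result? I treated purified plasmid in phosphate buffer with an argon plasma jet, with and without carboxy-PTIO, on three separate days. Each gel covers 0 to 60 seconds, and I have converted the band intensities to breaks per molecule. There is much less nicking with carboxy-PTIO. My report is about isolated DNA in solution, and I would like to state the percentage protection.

Yes. Divide the exposure-induced increase in breaks with scavenger by the increase without it, subtract from one, and multiply by 100.

Trouble arises in living cells, where a scavenger can itself damage DNA and hide protection. Carboxy-PTIO alone can give roughly 60% comet damage in lymphocytes, although evidence is limited and it appears harmless in some other cells. Your purified plasmid has no metabolism, membranes or nucleases, so the ordinary comparison stands for naked DNA. Should you ever move to cells, check the compound on them without plasma first.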